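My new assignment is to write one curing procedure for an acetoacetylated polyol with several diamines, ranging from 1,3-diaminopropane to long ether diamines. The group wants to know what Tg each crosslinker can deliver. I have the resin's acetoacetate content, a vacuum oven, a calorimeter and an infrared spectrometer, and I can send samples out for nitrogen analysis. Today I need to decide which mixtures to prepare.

The natural first attempt is to give every mixture a generous excess of amine, bake out the remainder and measure one Tg apiece. That should work for long diamines, because exchange turns their dangling ends into crosslinks as the surplus evaporates.

It would shortchange diaminopropane, though. Three spacer atoms plus three make a six-membered ring, and a dangling end can apparently close that ring on its own enamine. This aminal stays through the bake and wastes a crosslinking site. I would be measuring on the downhill side of a Tg peak. Any other 1,3- or 1,2-diamine in the set is suspect too, though only by analogy.

So I will start the short diamines at 1.0–1.2 amines per acetoacetate, take small steps up to 2.5, and include one large excess. A long diamine will serve as my plateau control. I will report each best Tg with its feed and transition width.

Nitrogen analysis cannot distinguish rings from bridges. Since the mechanism rests on limited evidence, I will check whether swelling increases wherever Tg drops.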